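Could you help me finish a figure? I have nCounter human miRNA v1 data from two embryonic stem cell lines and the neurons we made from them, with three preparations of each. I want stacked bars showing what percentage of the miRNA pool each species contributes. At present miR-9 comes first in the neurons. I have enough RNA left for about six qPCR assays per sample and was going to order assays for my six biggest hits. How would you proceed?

Order miR-124 first, then other expected neuronal miRNAs reading near background. Your biggest hits cannot reveal omissions, and this kit can miss miR-124 even when it outnumbers everything else. The evidence is narrow, so let your qPCR decide.

Reserve two assays for anchors, meaning miRNAs that both platforms measure well. For any abundant species the panel missed, multiply each anchor's normalized count by 2^(anchor Cq − target Cq), then average within each sample. Enter that as an approximate, qPCR-derived count and recalculate every bar. You may find that miR-9 loses first place.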